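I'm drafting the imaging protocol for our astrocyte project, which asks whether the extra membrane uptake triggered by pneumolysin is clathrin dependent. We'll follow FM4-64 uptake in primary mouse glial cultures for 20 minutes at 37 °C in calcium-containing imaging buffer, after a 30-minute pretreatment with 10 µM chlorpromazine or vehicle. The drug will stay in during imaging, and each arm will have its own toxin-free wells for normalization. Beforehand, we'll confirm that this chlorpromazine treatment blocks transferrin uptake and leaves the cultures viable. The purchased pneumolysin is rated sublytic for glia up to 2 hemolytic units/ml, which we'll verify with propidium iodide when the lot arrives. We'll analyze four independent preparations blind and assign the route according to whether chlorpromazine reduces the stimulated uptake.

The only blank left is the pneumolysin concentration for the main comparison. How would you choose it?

The supplier's sublytic limit describes cells with normal membranes and working repair, and half of your cells may have neither. Surviving pneumolysin depends on removing pores through calcium-triggered shedding and membrane turnover. Chlorpromazine inserts into bilayers, antagonizes calmodulin and interferes with membrane traffic, so a dose that vehicle-treated cells tolerate could become lytic in its presence.

Much of the protocol is already sound. The calcium in your buffer supports repair, the transferrin test shows that the drug works, and the toxin-free wells account for its effects on baseline staining. Your propidium iodide check will catch an unusually potent lot. However, you test the drug and toxin for harm separately, and both could pass while the combination makes cells leak.

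That matters especially with FM4-64, which reports endocytosis only while the plasma membrane keeps it out. In a permeabilized cell it can stain internal membranes directly and look like vigorous uptake. Extra leakage in the chlorpromazine arm could hide real inhibition, leading you to call the route clathrin independent. Alternatively, injured cells could detach or stop endocytosing and mimic inhibition. Normalizing to toxin-free wells corrects neither, because the injury requires both agents. I can't say how far the lytic threshold will move, if at all, but I think a shift is likely enough that I wouldn't adopt 2 units/ml, or an arbitrary fraction of it, untested.

I would turn the planned lot check into a twofold dilution series from 2 down to about 0.125 hemolytic units/ml, run with both chlorpromazine and vehicle under your exact pretreatment and imaging conditions. Follow propidium iodide for the full 20 minutes, and measure FM4-64 uptake in sister wells, since their emissions overlap. If no dose stimulates uptake while sparing the drug-treated cells, chlorpromazine cannot answer this question.

For the blank, I would write: "Both arms will receive the highest pneumolysin concentration that leaves propidium iodide entry at toxin-free levels in both chlorpromazine and vehicle, provided it clearly stimulates FM4-64 uptake in vehicle."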